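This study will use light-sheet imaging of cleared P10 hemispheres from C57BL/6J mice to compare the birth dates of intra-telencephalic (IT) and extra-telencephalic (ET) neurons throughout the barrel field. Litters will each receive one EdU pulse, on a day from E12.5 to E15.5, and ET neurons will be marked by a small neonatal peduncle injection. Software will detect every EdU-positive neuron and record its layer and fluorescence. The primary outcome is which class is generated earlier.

The software will assign a class only when a tracer is present. Small subcortical injections and callosal tracing both miss essentially all E12.5-born neurons, so treating the remainder as IT would give these cells an unsupported identity and could distort the order. We will identify IT neurons by filling the callosum with a second color at P5, contralateral to the imaged hemisphere. This is workable, though not demonstrably more accurate than exclusion. Birth-date distributions will be compared between the two traced populations, and neurons with neither color will be reported as unclassified.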